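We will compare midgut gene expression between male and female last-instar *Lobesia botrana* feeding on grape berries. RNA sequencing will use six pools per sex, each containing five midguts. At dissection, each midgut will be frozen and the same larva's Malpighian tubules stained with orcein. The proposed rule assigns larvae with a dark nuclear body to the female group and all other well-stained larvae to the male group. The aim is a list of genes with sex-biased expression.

**Basis of the sex calls.** Tubule nuclei copy their chromosomes repeatedly without dividing, and in females the W copies form a darkly staining body. In *L. botrana*, this body is single and distinct in third instars. In the much more polyploid nuclei of fifth instars it is minute, and some nuclei display none, while in adults it is fragmented. Active regions of the W might interfere with the formation of one large mass.

A technically good negative slide at our sampling stage is therefore insufficient to identify a male. The proposed rule risks placing female midguts in male pools, which would shrink the expression differences we want to detect. Third instars would give a clear body but answer a different developmental question, so we will keep last instars and test the scoring first.

**Validation.**

1. We will identify about 20 females and 20 males by their gonads, using last instars reared like the experimental animals.
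2. Their tubules will be fixed briefly in Carnoy fixative and stained with 1.5% lactic acetic orcein.
3. A reader unaware of the sexes will examine about 30 nuclei per larva and record the fraction containing a body.
4. We will then decode the slides and plot the fractions by sex. Scoring passes only if the two groups separate cleanly.

**Assignment.** If scoring passes, we will apply the boundary between the groups to the experimental larvae, including independently sexed last instars as controls. If it fails, we will first attempt to assign each larva from its testes or ovaries while removing the midgut. Animals that remain ambiguous will be replaced and will never default to male.

**Pooling.** A wrongly assigned midgut cannot be withdrawn once it has been homogenised with others. Each will therefore be snap-frozen separately under its larva's number, and the twelve pools will be assembled only from animals sexed by gonads or by validated scoring.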